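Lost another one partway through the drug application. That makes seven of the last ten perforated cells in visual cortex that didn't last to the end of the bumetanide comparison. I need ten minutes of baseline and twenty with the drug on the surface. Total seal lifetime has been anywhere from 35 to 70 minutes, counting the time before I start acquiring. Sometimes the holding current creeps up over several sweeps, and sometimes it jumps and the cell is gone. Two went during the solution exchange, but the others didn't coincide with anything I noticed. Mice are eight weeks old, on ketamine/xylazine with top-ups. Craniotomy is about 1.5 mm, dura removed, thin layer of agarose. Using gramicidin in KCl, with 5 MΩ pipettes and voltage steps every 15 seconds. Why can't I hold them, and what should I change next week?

Your seals are probably just running out of time. Lifetimes of 35 to 70 minutes are respectable in vivo, but a long perforation plus a 30 minute protocol uses all of that. Next week, use 80 µg/mL gramicidin, freshly sonicated into internal at 37 °C, which can give usable access within ten minutes. Monitor from sealing and start once access levels off below 100 MΩ. Patches still above that at ten minutes seldom become usable, so move on, checking this rough cutoff against your first few cells. If still short of time, cut baseline to five minutes. Keep the twenty minutes of drug, since bumetanide acts slowly.

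Then tackle these, likeliest first:

1. Brain movement causes sudden losses, often preceded by ripple locked to breathing or heartbeat. Use a craniotomy under 1 mm and thicker agarose, allowing for slower drug entry.
2. Lightening anaesthesia adds movement, and ketamine/xylazine wanes on about this timescale. Top up before patching, through an indwelling line, or use isoflurane throughout a new series.
3. Continuing perforation or rupture can explain the creep. Smoothly falling access suggests perforation, whereas an abrupt drop with GABA reversal heading towards 0 mV means rupture. If so, leave series resistance compensation off, then try halving the gramicidin, accepting slower perforation. Rising leak without better access suggests a failing seal or cell.
4. The exchange probably cost you two. Superfuse warm solution continuously and switch upstream.

To separate these, plot access and holding current for the seven losses against top-up and exchange times. If yield stays poor, compare separate cells after bumetanide or vehicle pretreatment, which needs only minutes of good access each.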